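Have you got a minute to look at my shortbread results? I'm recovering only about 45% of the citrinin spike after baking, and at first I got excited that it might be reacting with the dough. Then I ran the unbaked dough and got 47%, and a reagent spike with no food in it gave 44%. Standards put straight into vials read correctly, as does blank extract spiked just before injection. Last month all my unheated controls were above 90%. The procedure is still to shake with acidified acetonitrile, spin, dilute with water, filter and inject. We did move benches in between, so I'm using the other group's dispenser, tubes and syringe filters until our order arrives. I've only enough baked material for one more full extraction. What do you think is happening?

I suspect the borrowed syringe filters are adsorbing your citrinin, especially if they're nylon. You lose the same amount without food or heat, while the spike added just before injection reads correctly, so the problem lies in sample preparation. With 45% baked against 47% unbaked, there's no sign of a baking loss yet.

Leave the shortbread alone for now, and check these in order:

- Split a diluted reagent spike, then inject one part filtered and the other only centrifuged. If the unfiltered part returns to about 90%, it's the filter. Skip filtration, or use your old type or a PTFE filter you've tested.

- Check the dispenser by weighing a delivery, as 10 mL of acetonitrile should be about 7.8 g. It would need to deliver roughly double to explain this, but it may still be on the other group's setting. Make sure it contains your acidified solvent, too.

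- If both pass, repeat the unfiltered spike in glass and in the borrowed tubes, and switch to glass if that restores recovery.

Once a reagent spike and unbaked dough are both back above 90%, extract your last baked material alongside them and keep some extract unfiltered. If you still have unfiltered supernatant from the first baked extraction, dilute, spin and inject that first, as it could save your remaining sample.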